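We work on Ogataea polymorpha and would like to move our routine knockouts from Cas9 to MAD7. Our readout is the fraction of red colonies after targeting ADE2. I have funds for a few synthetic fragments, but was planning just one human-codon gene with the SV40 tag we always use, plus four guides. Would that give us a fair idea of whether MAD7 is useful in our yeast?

A negative result could reflect your construct alone. In Komagataella phaffii, SV40 serves Cas9 well but usually leaves MAD7 barely active, whereas that yeast's Set7 nuclear localization signal works far better with human-codon genes. Even then, different human optimizations vary severalfold. This may not carry over to Ogataea, so test it. Build two or three exact coding sequences, including one validated with Set7, each with either C-terminal Set7 or SV40. Compare red fractions using the same guides, confirm by sequencing, and keep the best gene and signal together.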